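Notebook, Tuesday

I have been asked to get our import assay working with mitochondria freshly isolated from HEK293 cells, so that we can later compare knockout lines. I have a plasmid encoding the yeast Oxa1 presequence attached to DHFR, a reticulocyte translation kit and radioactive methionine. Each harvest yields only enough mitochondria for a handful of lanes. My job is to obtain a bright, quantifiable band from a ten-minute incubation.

A band in this assay is the end of a journey in which the precursor stays soluble, finds a receptor, unfolds, crosses both membranes and is cleaved. My instinct is to speed up unfolding by precipitating with ammonium sulfate and redissolving in 8 M urea. But that could cost me the first two stages. Oxa1 has a strong presequence that picks up TOMM34 from the lysate, and this co-chaperone suppresses aggregation and assists delivery, partly via Tom70. Denaturation can lower its import, probably by taking such helpers away. So I will use the translation just as it comes.

I will first warm about 50 µg of mitochondria per tube for ten minutes at 30°C, with their surface receptors intact. I will use our mammalian import buffer with 2 mM ATP and succinate, since intact mammalian mitochondria cannot use external NADH as yeast mitochondria do.

The lysate goes in last, undiluted, with immediate mixing. I must not put it in a buffer master mix, where it could aggregate within minutes. If dilution ever becomes unavoidable, I can try purified TOMM34 at 3 mg/ml, but albumin is no substitute. I will start with 1% lysate and titrate towards a plateau.

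To stop, I will dilute tenfold into ice-cold isotonic buffer. Then I will digest with 100 µg/ml proteinase K for 30 minutes on ice, add PMSF, pellet and run the gel. I need an uncoupled control, because folded DHFR can withstand protease. Efficiency will be protected mature signal over total input, multiplied by precursor methionines over mature methionines.

What I know comes from yeast mitochondria, so I will spend one harvest comparing untreated and denatured halves of a single translation. Urea stays out unless it gives more absolute protected signal. If both look weak, I will check diluted precursor for aggregates by spinning it without mitochondria at 30,000g for 15 minutes.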